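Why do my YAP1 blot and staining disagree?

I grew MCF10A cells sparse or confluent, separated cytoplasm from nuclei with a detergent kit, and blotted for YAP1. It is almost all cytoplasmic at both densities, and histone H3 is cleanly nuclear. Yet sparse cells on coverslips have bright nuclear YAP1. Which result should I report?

Reporting "cytoplasmic" could mistake leakage for biology, because YAP1 can escape during lysis while H3 stays put. Ordinary fractionation generally tracks localization, but your mismatch calls for crosslinking.

Treat rinsed, intact cells with 1 mM dithiobis(succinimidyl propionate), or DSP, in PBS for 30 minutes at room temperature. Quench with Tris, lyse in buffer containing 6 M guanidine, and spin. YAP1 should stay with chromatin while most background dissolves. Wash the pellet thoroughly, then heat with DTT before blotting.

Washout varies unexplainably between labs, so include a no-DSP dish, confirm actin depletion, and recheck against staining.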